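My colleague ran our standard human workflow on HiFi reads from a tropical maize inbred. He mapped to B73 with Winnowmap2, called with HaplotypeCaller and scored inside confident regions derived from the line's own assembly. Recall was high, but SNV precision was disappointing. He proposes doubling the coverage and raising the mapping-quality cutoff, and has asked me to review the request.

I would hold the sequencing order. This line probably contains much sequence with no counterpart in B73. Its reads can pile onto related repeats within confident regions, often with maximal mapping quality. A higher cutoff would keep them, and added coverage would reinforce their false alleles. The loss can exceed anything caused by polyploidy, so an inbred is not automatically easy.

He should check whether the false SNVs cluster, then generate synthetic reads from his assembly at roughly 10-fold and 30-fold coverage. At each depth, he should call once from everything and once from reads whose source lies more than halfway within one-to-one regions. Mismapping is the explanation if the second run regains precision and stops deteriorating with depth. Some lost recall is unsurprising.

He should also remap with minimap2 and compare F1, calculated as 2PR/(P+R) from precision and recall. The aligners perform alike in humans, but Winnowmap2 is likely to be worse here. That expectation rests on little evidence, and truth built with minimap2 may tilt the result. Any replacement reference will need its own benchmark.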